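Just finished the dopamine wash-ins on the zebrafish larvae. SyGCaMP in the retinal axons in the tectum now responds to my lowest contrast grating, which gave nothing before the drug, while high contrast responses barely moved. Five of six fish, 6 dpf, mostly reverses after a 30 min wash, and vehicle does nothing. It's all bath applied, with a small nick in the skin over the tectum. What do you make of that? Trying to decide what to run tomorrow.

That looks like a real increase in contrast sensitivity, given the washout and clean vehicle. My bet is that dopamine is acting in the retina, where it's well known to adjust gain, and the axons are relaying the result. Bath drug can reach the eye despite the nick being over the tectum, though, so the data fit either that or direct action on the terminals.

Tomorrow I'd puff dopamine locally into the tectal neuropil, starting at your bath concentration, with a red dye such as Alexa 594 to track spread. Compare that with injection into the eye contralateral to the imaged tectum, with vehicle controls for each. Whichever site reproduces the effect at the lower dose is your likely target. If local delivery is awkward, try imaging ganglion cell bodies with cytosolic GCaMP during wash-in, since enhancement there points to the retina.

Use six or seven interleaved contrasts plus a blank. The unchanged high contrast response could simply be SyGCaMP saturation, so see whether a stronger stimulus can push it higher, and check raw baseline fluorescence too. Make the dopamine fresh and keep it dark, with about 100 µM ascorbate in both drug and vehicle, and hold light adaptation and time of day constant. Leave D1 and D2 antagonists until you know where to put them.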